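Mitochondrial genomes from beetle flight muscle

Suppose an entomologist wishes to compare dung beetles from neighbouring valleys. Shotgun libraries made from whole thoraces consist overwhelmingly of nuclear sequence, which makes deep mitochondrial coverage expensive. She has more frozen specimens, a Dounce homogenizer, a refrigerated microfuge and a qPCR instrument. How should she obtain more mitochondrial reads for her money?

Three successive spins are appropriate. Clear the homogenate at 1,000 × g, spin the supernatant at about 6,000 × g, and then harvest mitochondria from the remaining liquid at 13,000 × g.

Although convention treats the second pellet as mitochondrial, nuclear DNA that escapes clearing can collect there and cancel any enrichment. That pellet is the one to reject. This behaviour is known from moth thorax and needs checking in beetles. Vary the second force between 2,000 and 8,000 × g, and select the setting that maximizes the last pellet's mitochondrial-to-nuclear qPCR ratio while leaving enough DNA to sequence.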